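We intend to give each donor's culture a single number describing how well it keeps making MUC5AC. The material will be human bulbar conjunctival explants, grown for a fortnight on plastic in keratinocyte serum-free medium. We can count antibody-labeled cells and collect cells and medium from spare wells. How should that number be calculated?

Use the full-size MUC5AC blot signal, expressed as a fraction of that in the donor's fresh dispase-isolated cells. The choice follows from how each reading arises.

A cell enters a positive count whenever it binds enough antibody to cross a detection threshold. The count therefore records neither how much antigen the cell holds nor how large that antigen is. A lectin reading of the medium arises from sugars, so it cannot single out MUC5AC. In these outgrowths both readings stay positive at day 14, when the transcript is undetectable and lysates have lost nearly all the full-size protein.

Electrophoresis supplies the missing information about size. Run reduced lysates on a 3–8% Tris-acetate gel, 12 µg per lane, blot, and let S be the background-subtracted smear around 500 kDa. Since S depends on loading, define Q = S/12. Since donors can start at different levels, divide again:

Retention = Q(outgrowth) / Q(same donor's fresh cells).

Calculate this at days 7 and 14, and read a value near zero as failure to maintain production, whatever the cell count.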